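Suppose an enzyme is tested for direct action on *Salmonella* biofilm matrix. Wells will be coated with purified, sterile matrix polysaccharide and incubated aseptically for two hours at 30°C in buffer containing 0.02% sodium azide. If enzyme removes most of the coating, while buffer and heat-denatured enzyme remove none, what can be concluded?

**Model answer.** The low azide dose recalls experiments in which partial inhibition is mistaken for complete inhibition. Similarly, a protein mutated to abolish binding can retain several partners, making its function falsely appear independent of them. Established *Salmonella* biofilms in dilute broth need about 6% azide for two hours to fall silent, so at 0.02% their cells could drive dispersal themselves.

That error requires living cells, however, and these wells contain only sterile polysaccharide. There is no metabolism to suppress, and no reason to titrate azide. The controls exclude simple washing and implicate the active protein. The enzyme removes this matrix material directly, without a cellular response.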